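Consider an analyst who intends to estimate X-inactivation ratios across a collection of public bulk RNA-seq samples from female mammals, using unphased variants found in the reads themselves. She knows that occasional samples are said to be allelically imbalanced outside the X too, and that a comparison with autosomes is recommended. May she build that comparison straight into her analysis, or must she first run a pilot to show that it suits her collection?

Silencing one X in each cell does nothing to the balance of autosomal alleles. Every sample therefore carries its own control, and the analyst can use it without a pilot. A small minority of public samples are imbalanced on both kinds of chromosome, even after filtering for reference bias. An analysis of the X alone counts them as skewed, which probably inflates both estimated skew and its variance. The reason for the imbalance is unknown, and the control does not depend on finding it.

Begin by correcting mapping bias. Accept SNPs with at least ten reads on each allele, and use only the deepest in each gene. Discard pseudoautosomal sites, along with sites whose mean reference fraction over the collection is below 0.40 or above 0.60.

Because phase is unknown, convert each reference fraction r to x = max(r, 1 − r). Given a minimum of ten SNPs, maximize the likelihood under the density Normal(x; μ, σ) + Normal(x; 1 − μ, σ), for μ from 0.5 to 1. Genes that escape inactivation pull the estimate down, so identify X-linked megabase bins averaging below about 0.65 among samples with μ of 0.70 or more, remove them, and fit again. Use 0.60 for both values where skew is rare. Where X-linked SNPs are surprisingly few, try DNA genotypes, since extreme skew can make heterozygous sites appear homozygous.

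Now comes the essential step. Apply the same calling, SNP filters and fit to the two autosomes closest to the X in size, in every sample. The great majority should yield 0.50–0.60, which makes 0.60 a practical boundary, if not necessarily the ideal one. Should most samples fail, examine depth, calling and the boundary before rejecting them. A pass does not rule out errors peculiar to the X.

Adopt the control from the first run. Remove samples in which either autosome reaches 0.60, and among the rest treat an X value of 0.60 or above as probable skew, with μ approximating the share of cells that have the same active X.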